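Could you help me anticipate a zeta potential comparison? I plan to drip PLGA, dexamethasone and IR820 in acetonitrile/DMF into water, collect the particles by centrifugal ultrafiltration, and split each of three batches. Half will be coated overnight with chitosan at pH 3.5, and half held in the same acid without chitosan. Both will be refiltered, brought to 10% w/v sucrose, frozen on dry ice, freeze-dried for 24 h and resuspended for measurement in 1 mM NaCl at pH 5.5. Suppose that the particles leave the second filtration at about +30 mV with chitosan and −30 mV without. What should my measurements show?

Your instrument measures how fast light-scattering particles move in an electric field, then converts that mobility to a potential using the viscosity you enter. The question is therefore whether anything after the second filtration changes the surface, the drag or the species being tracked.

Freeze-drying could aggregate the particles or disturb the coating. However, 10% sucrose is a generous protectant, and a long polycation attached at many points is unlikely to leave an anionic surface in 1 mM salt. Modest aggregation would affect size much more than zeta potential, because clusters present essentially the same surface. Erasing a 60 mV difference would take extensive stripping, which is unlikely here. At pH 5.5, about a unit below its pKa, chitosan also remains mostly protonated, while PLGA carboxyl groups and any surface IR820 keep the control negative.

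Ultrafiltration may retain free chitosan, which could in principle supply a positive signal of its own. But dissolved chains scatter far less than PLGA particles, so they should not dominate the reading. If no chitosan were on the particles, you would expect a negative value like that of the acid-only control.

Sucrose also adds drag. At 10%, it raises viscosity by roughly a third, so using water's value would turn 30 mV into roughly 23 mV in both samples. After a tenfold dilution, the error is only a few percent, and it cannot change either sign.

You should see roughly +30 mV with chitosan and −30 mV without in all three batches, allowing several millivolts for handling and any change of medium. Dilute both equally or enter the correct viscosity, and the charge reversal will be good evidence that the coating survived.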